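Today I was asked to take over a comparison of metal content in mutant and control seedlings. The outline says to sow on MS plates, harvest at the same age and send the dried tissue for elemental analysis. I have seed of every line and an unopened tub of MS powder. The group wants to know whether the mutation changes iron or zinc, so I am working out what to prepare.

I cannot treat that tub as standard MS. Premixes sometimes include citrate, and roughly 50 µM can depress seedling iron and separate genotypes in zinc. Using one tub throughout won't help, because lines can respond differently. I'll build my baseline from individual salts, then grow every line with 0, 50 and 100 µM added citrate at pH 5.7. The evidence is sparse, so I'll check whether my own mutant-to-control ratios move with the dose. If they do, I'll call the phenotype citrate-dependent.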